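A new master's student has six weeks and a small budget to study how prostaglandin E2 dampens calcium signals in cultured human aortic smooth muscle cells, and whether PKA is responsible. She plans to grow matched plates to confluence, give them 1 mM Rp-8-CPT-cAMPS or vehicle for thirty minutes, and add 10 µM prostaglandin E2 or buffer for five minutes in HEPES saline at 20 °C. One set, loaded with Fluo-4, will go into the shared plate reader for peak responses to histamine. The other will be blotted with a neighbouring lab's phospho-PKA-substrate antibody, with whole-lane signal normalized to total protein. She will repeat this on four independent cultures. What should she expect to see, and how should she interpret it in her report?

Prostaglandin E2 should reduce the histamine peak and increase PKA-substrate phosphorylation. The inhibitor may well reduce that phosphorylation while leaving the calcium suppression almost intact, inviting the conclusion that PKA is not involved.

That conclusion would be unsafe. Rp-8-CPT-cAMPS competes with cAMP, so it works best when cAMP is modest and the response has little reserve. Prostaglandin E2 acts on its receptors at nanomolar concentrations, and 10 µM probably generates far more cAMP than calcium suppression requires. PKA close to adenylyl cyclase could see enough to outcompete the inhibitor even while PKA elsewhere is blocked. A whole-lane blot averages abundant substrates across the cell, so it cannot certify inhibition of the small pool that might control calcium release.

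Other concerns are weaker. Poor entry at 20 °C is possible, but thirty minutes with 1 mM of a lipophilic analogue is generous, and a reduced blot signal would show that it got in. Effects of the inhibitor on histamine responses or dye loading will appear in the inhibitor-plus-buffer wells. Four cultures should reveal a large effect, provided each culture counts as one paired replicate.

She should therefore replace the single prostaglandin dose in the plate reader with a series from about 0.1 nM to 10 µM, with and without inhibitor, in small volumes to contain the cost. A rightward shift, or rescue at submaximal doses, would support a PKA contribution even if suppression at 10 µM is untouched. If the curve does not move although the blot signal falls, her report should say that the suppression resisted an inhibitor that lowered bulk PKA activity, leaving both locally protected PKA and a PKA-independent route open.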